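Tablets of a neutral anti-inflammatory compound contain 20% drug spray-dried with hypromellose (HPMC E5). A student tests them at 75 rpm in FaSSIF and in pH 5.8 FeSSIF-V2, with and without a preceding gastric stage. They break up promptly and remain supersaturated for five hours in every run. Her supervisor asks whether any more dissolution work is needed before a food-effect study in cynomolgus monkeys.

**Question 1. The usual approach judges fed release at pH 5.8 alone, which can miss a failure in slightly more acidic fluid. When does that flaw matter?**

It matters when the carrier is enteric, particularly HPMCAS-HF. Fed monkeys reportedly have an intestinal pH near 5–6, and that polymer remains largely undissolved at 5.0–5.5, allowing the drug inside to crystallize. Such tablets need testing at pH 5.0, 5.5, 5.8 and 6.0. Poor release at the low end, with crystals in the residue, warns of reduced and greatly delayed exposure.

**Question 2. Does that mechanism apply to the student's tablets?**

It does not. Despite the similar abbreviation, HPMC is a nonionic polymer with no pH threshold for dissolving. Her compound is also neutral, so there is no reason to expect release to collapse between pH 5.8 and 5.0.

**Question 3. What should she tell her supervisor?**

She should say that the existing runs are sufficient and show no sign of impaired fed release. The ordinary fed/fasted crossover can go ahead and measure the actual food effect.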